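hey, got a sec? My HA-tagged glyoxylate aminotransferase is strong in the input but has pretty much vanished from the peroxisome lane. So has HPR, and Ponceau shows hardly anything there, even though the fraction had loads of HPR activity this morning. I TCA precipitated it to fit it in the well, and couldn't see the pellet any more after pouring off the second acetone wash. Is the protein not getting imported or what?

You most likely poured off the pellet with the acetone. HPR and total protein vanished too, from a fraction that was active this morning, so this blot can't tell you anything about import.

If you still have the tube, rinse its walls with 20 µl of hot sample buffer and run that, in case the protein is there as an undissolved film. A clean gel lane or blot after that points to loss. If you kept the washes, spin those down too.

With any remaining fraction, I'd skip TCA if the organelles are fresh and intact. Dilute five to tenfold in isotonic buffer, spin at about 20,000 g for 20 minutes, and dissolve the pellet in sample buffer. If it's been frozen, precipitate it like this:

- Add deoxycholate to 0.02% as a carrier, then TCA to 10%, and leave on ice for 30 minutes. Dilute dense sucrose first.
- Spin at top speed for 15 minutes at 4 °C, hinge outward.
- Wash with cold acetone, respin after every wash, and pipette off the liquid.
- Air-dry briefly, since overdried pellets barely dissolve. If the sample buffer turns yellow, add a little Tris base.

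Check for HPR and Ponceau signal before reading the HA. Import only becomes a suspect if those come back and your protein doesn't.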